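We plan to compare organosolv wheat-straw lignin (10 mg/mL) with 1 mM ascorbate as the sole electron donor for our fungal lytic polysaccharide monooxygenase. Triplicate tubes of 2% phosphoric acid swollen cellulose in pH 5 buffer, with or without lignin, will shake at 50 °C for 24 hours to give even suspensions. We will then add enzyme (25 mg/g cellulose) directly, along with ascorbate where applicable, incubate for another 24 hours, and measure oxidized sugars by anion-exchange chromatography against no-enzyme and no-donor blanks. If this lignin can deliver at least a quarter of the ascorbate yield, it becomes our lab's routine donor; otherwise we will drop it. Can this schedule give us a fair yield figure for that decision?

The blanks address the obvious analytical concerns, namely lignin-derived peaks and activity without added donor. Lignin may adsorb some enzyme, but that would also occur in routine use and fairly counts against its yield. The enzyme loading, about 0.5 mg/mL, is generous in any case.

The schedule, however, treats the donors differently. Ascorbate enters fresh, whereas lignin first spends 24 hours shaking in air at 50 °C. That step is intended only for mixing, but lignin's phenolic groups can reduce oxygen without enzyme, consuming reducing capacity and generating hydrogen peroxide. Because enzyme is added directly, any surviving peroxide remains in the reaction.

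Autoxidation is slow at pH 5, so the question is whether enough could occur to matter. At roughly 1 to 3 mmol of phenolic groups per gram, this suspension would contain 10 to 30 mM. Oxidizing just 1% could produce peroxide on the order of 100 µM, compared with roughly 20 µM enzyme. Peroxide is an efficient co-substrate, and if 1 mM ascorbate supports around 1 mM product or less, that stock is substantial beside the one-quarter threshold.

The lignin could thus be credited with an extra day's peroxide production. Alternatively, a large initial dose could inactivate the enzyme, or loss of the most reactive phenolics could depress the yield, though findings of a lower yield after such pre-incubation vary between laboratories. These effects cannot be assumed to cancel. Neither blank reveals them, since one lacks enzyme and the other lacks lignin, and triplicates would simply reproduce the bias.

As written, the schedule cannot be relied on for a keep-or-drop decision. The cellulose should be pre-shaken alone, with freshly dispersed lignin or fresh ascorbate added alongside the enzyme, and the one-quarter criterion applied to those 24-hour yields.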